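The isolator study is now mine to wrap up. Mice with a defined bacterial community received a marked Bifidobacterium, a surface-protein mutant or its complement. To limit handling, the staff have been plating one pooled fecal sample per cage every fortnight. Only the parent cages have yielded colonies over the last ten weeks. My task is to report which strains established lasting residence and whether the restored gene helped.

Those pools only show me what each cage sheds. Ten blank weeks could hide gut loads well above the fecal limit, even a complement matching its parent.

I'll keep every mouse to the same endpoint and take individual final pellets. At necropsy, I'll separate proximal small intestine, ileum, cecum and colon contents, then weigh, homogenize, dilute and plate them selectively. I'll judge residence and internal rescue from each segment's CFU/g and fraction positive.

I don't know whether Bifidobacterium behaves this way, so I'll compare each mouse's pellet with its gut and verify discrepant colonies.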